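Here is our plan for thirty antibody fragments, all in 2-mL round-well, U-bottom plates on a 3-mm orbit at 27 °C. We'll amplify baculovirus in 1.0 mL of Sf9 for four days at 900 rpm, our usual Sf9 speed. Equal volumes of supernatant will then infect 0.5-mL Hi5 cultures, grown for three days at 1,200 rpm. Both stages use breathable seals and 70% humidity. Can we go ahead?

You have assigned each speed by the name of the cell line, although one line will be in a different physical state from usual. Whether something stays suspended depends on its size at that moment. A 25% gain in diameter makes it fall roughly 60% faster, so an earlier success at the same setting is no guarantee.

Your Hi5 are provided for, but the Sf9 will swell as they make virus, and at 900 rpm they will settle. The resulting stocks will be unreliable. Because you transfer equal volumes, the Hi5 will receive unequal doses, and an underinfected well will look like a fragment that expresses badly.

Make one change before starting: amplify at 1,200 rpm too. Infected Sf9 need about that speed in this format, just as Hi5 do, and good growth of uninfected Sf9 at 900 is no reason to keep it. Once swelling is visible, examine the well bottoms directly after stopping the shaker, when they should be free of sediment. Amplify one virus in a flask as well, and confirm that its plate titer is comparable.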